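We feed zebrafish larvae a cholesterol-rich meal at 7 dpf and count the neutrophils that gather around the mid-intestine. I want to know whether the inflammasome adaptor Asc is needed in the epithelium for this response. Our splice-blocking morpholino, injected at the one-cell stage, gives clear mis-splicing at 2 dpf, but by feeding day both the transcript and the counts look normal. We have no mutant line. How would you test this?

Most people would inject more oligo, then turn to gavage or a cell-penetrating conjugate. A larger injection risks toxicity and still fades, and the other two are unnecessary here. Specialized mid-intestinal enterocytes take in luminal fluid by pinocytosis. Although you might expect plain morpholino to stay trapped in endosomes, enough reaches its target to be useful.

Put 6 dpf larvae in fish water containing 20 µM of your existing morpholino. Feed them 24 hours later, and keep the oligo in the water throughout the challenge. Give siblings a matched control oligo. If the protein is stable, allow about 48 hours of exposure.

To verify knockdown, use fluorescein-tagged target and control oligos, pool 50–100 dissected intestines per group, and run quantitative RT-PCR on sorted fluorescent cells. Whole-larva RNA would hide the change, because only that segment takes up oligo.

Expect partial loss, so unchanged counts would not rule out Asc. Evidence for soaking covers few targets, so confirm any effect with a second oligo and a dose series, and check intake using fluorescent microspheres in the food.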